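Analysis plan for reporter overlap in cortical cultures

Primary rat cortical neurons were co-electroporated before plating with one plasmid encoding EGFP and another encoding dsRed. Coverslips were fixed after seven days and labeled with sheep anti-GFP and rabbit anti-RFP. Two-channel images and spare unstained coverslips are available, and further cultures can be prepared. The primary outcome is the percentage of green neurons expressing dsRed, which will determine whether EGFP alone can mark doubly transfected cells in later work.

Red immunostaining can originate from EGFP, because some rabbit anti-RFP antibodies recognize both reporters. Raw overlap may therefore approach 100% without any co-expression, even when red-only neurons are present.

Before scoring, we will process EGFP-only and dsRed-only cultures identically, including all antibodies. Counting will proceed only if EGFP-only neurons, including the brightest, fall below a red threshold that still detects dsRed-only neurons. If EGFP-only neurons show red staining that depends on anti-RFP, we will validate a replacement or score native dsRed on spare coverslips without that antibody, accepting lower sensitivity.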